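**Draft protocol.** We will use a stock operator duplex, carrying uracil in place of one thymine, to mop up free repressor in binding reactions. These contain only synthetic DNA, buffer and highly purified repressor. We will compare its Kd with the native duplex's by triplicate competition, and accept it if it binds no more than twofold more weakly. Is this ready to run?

**Comments.** Most readers would worry about uracil-DNA glycosylase damaging the duplex, but these purified reactions contain no extract to supply it.

More interestingly, a group is missing and only total binding is measured, so an alternative interaction could hide the loss. Bacteria lacking a transferrin receptor can likewise keep growing on that iron source, probably through another transporter. A repressor can apparently rearrange on uracil DNA and retain its affinity, making a recognised methyl look irrelevant.

That may well happen here, but it misleads only someone drawing conclusions about the methyl. Your criterion concerns how tightly this very duplex binds, however it manages it. Go ahead.

1. Titrate each unlabelled duplex against the labelled native operator in the working buffer.
2. Let the reactions equilibrate, and fit the three replicates.
3. Accept the stock if Kd(U)/Kd(T), allowing for error, is at most two.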